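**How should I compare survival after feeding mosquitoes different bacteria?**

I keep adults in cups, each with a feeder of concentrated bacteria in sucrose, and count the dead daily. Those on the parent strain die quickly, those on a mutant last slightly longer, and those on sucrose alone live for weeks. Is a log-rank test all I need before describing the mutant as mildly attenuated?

Curves like yours arise from two things happening together: the mosquitoes ingest bacteria, and they go without clean water. Your controls experience neither, because their sucrose is also a clean drink. No statistical test can separate those causes in your existing data.

The distortion can also be uneven. Water may buy only a few days on a virulent strain, yet well over a week on a weakened one. Your ranking could be right while "mildly" is badly wrong. Those sizes rest on little evidence, so measure your own.

Rerun every group, controls included, with and without a second feeder of sterile water, using one cohort. Keep the water topped up and too far from the sugar for wicking. Don't supply clean sugar to exposed cups. Plate guts from spare cups at 24 to 48 hours and again later.

Then test the strain-by-water interaction in a survival model accounting for cup, and show the conditions separately. Longer life at similar gut loads suggests water stress, whereas lower loads could mean reduced intake or clearance. Excess deaths that persist with water are unlikely to reflect thirst alone.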